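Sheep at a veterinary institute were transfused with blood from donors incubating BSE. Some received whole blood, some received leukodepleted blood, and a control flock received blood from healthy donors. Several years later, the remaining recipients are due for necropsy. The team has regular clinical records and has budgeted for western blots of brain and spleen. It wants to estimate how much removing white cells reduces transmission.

The telling detail is that one group received blood stripped of white cells through a vein. In mice, cell-poor material favours disease with prion protein (PrP) deposits confined to the cord, or with no detectable abnormal PrP. Whether sheep behave likewise is uncertain, so the scoring must test it.

Let p be the probability of transmission and s the probability that an infected sheep blots positive. The expected positive fraction is p × s. Comparing depleted blood (d) with whole blood (w) gives:

Observed ratio = (p_d/p_w) × (s_d/s_w).

This equals the true ratio only if s is unchanged. If depletion halved s and prevented nothing, it would appear 50% protective. Each step therefore recovers cases that blots lose.

1. Because infection can be silent, examine all recipients and controls, recording gait and weakness first.
2. Because deposits can be segmental, remove the whole cord with dorsal roots. Give priority to fixing cervical, thoracic and lumbar levels, and freeze short intervening lengths. Fix half the brain, including brainstem, and half the spleen, freezing the remainder.
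3. Blot frozen brain and spleen after proteinase K digestion. Because even cord blots can fail, immunostain all fixed tissues, validating antibody and pretreatment on positive and aged negative sheep cord.
4. Because PrP may be undetectable, grade spongiform change and neuronal vacuolation blind on haematoxylin and eosin sections, region by region, using thresholds from the control flock.
5. Call sheep with specific PrP infected, listing spinal-only and silent cases separately. Call unexplained signs or excess lesions alone suspected. Reserve "no infection detected" for animals lacking all three, and mark these indeterminate if cord histology is missing.
6. Investigate suspects for other diseases, with bioassay if necessary. Negative amplification assays cannot clear them.
7. Compute one minus the attack rate ratio, with confidence intervals, for blot-positive, all infected, and infected plus suspected sheep.

A benefit that fades as cases are added suggests that depletion changed the presentation.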